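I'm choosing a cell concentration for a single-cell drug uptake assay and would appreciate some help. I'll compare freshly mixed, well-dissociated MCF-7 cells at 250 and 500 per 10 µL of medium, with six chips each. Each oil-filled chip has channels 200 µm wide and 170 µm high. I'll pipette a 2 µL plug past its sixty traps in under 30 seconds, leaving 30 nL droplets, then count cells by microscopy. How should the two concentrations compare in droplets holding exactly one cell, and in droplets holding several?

Let's first turn the concentrations into cells per droplet. We have 25 or 50 cells per µL and 0.03 µL per droplet, giving means of 0.75 and 1.5. With well-dissociated cells arriving independently, we can use Poisson statistics.

Before we do, could settling spoil that assumption? A cell roughly 18 µm across sinks at around 5 to 10 µm per second, so it could cross much of the 170 µm channel height during loading. But our plug is about 60 mm long in this channel and moves at roughly 2 mm per second or faster. That is hundreds of times the settling speed, and circulation within the plug keeps cells moving. They also have little time to attach. We might get a modest gradient along the traps, but probably no major loss.

How much would a loss matter? Even if a fifth of the cells missed the traps, our means would become 0.6 and 1.2, giving single-cell fractions of 33% and 36%. The two concentrations would still be similar, because they straddle the broad maximum of 37% at one cell per droplet.

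Now we can put in the nominal values. At 250 cells per 10 µL, we expect 47% empty droplets, 35% with one cell and 17% with several. At 500, we expect 22% empty, 33% with one and 44% with several. Per chip, that means about 21 versus 20 single-cell droplets, and 10 versus 27 with several cells. Across six chips, the single-cell totals of roughly 128 and 120 will be indistinguishable within counting noise.

So we should choose 250 per 10 µL. It gives essentially the same number of single-cell droplets from half the cells, and about two thirds of occupied droplets hold just one cell, compared with 43% at the higher concentration.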